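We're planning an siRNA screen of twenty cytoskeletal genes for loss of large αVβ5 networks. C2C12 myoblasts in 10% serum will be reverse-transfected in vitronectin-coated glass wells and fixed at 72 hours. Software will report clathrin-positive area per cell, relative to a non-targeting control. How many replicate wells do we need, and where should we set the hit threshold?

Both numbers depend on controls that contain the structure and a readout that follows it. Offering a receptor its ligand doesn't ensure the first, and staining an associated protein doesn't ensure the second. If either fails, replication just measures the wrong thing more precisely.

Your vitronectin controls would be about a week short of having large networks. You would probably rank genes by their effects on coated pits and small plaques, while missing real network regulators.

Move to fibrillar collagen I, where networks develop within one to three days, though we don't know why. Spread cold collagen at pH 7.4 very thinly, polymerize for 30 minutes at 37 °C in 5% CO₂, and keep it wet. The timing has only been illustrated with images, so check both coatings in your wells at 24, 48 and 72 hours. Have the software segment interconnected αV and stonin1, with clathrin coverage as a separate output, since the networks are mostly clathrin-free. Then set replication and threshold from the variability and separation of non-targeting wells and β5-depleted wells, where stonin1 should become diffuse.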